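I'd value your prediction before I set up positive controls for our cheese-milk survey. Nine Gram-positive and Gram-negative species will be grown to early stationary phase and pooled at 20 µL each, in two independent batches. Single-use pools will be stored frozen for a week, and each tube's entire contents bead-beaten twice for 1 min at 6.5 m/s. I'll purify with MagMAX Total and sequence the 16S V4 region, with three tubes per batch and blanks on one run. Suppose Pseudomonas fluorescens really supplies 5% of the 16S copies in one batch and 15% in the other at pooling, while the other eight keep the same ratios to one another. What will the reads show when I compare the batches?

Amplicon reads reflect each species' starting 16S copies multiplied by how efficiently it is lysed, recovered and amplified, all rescaled to 100%. Those efficiencies differ among species, but should be similar across identically handled batches. Could freezing upset that? Pseudomonas may rupture more readily than the Gram-positives, but you extract the entire tube, so released DNA stays in the sample. One week frozen and a single thaw should degrade very little, and both batches share any small loss.

So you should see roughly three times the Pseudomonas share in the 15% batch. The values needn't be exactly 5% and 15%. If it were recovered half as efficiently as the rest, for example, you would get about 2.6% and 8.1%. The other eight will keep their ratios to one another, each falling by roughly a tenth of its own share as their true total drops from 95% to 85%. The triplicates should cluster tightly compared with the gap between batches, and with cultures this dense, the background seen in blanks should be negligible.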